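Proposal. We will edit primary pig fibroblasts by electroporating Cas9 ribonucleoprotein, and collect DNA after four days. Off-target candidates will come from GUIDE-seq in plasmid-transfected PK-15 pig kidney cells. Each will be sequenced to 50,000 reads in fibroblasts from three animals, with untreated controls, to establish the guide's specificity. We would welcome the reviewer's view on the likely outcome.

Review. You will decide where to look in one kind of cell, then do the looking in another. Even a harsher surrogate is a worst case only if it exposes every weak point of the real system, and more damage overall doesn't guarantee that.

Your PK-15 hits may well be clean in fibroblasts, and that could flatter the guide. In primary human blood progenitors, all cell-line hits can sit at background while sites nominated only by computation carry indels. Rare breaks escaping tag capture may contribute, as may differences in chromatin, repair and delivery. The evidence is limited, and for pig fibroblasts this is only a suspicion.

To check it, please sequence predicted as well as experimental candidates in the fibroblasts. Search the pig genome for sites with up to three mismatches in the 19 PAM-proximal bases, and keep them even if they are negative in PK-15. Use your intended nuclease dose, set each site's background from the controls, and confirm faint signals in a second animal. If you retain the present panel, claim only that those particular sites lack detectable indels.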